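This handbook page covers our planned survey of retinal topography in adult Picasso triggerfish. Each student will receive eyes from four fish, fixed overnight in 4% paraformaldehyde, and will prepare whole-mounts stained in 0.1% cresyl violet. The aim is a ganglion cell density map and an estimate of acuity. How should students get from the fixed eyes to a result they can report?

1. Remove the vitreous carefully and record any left behind. It can be hardest to lift along the central meridian, which overlaps the visual streak.
2. Before counting, compare staining along that meridian and at the expected peak with the periphery. Mounts with remnants can be too pale to count, and good peripheral counts say nothing certain about the streak.
3. Enter faint areas as missing. Counts cannot reveal how many cells were overlooked, and overlooking half at the peak cuts acuity by about 30%.
4. Replace faint mounts with spare retinas, cleared more thoroughly. This is the first thing to try, since remnants are the likeliest cause.
5. Count about 200 sites, aiming for a coefficient of error below 0.1. Resample the peak at half the grid size, because a coarse grid can miss it.

Where true, you can safely write, "Faint areas coincided with remnants, which probably impaired staining." Writing "Vitreous broke up the streak" goes too far while sampling and cell identification remain candidates. Report maps and acuity only from retinas stained evenly across streak and peak.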